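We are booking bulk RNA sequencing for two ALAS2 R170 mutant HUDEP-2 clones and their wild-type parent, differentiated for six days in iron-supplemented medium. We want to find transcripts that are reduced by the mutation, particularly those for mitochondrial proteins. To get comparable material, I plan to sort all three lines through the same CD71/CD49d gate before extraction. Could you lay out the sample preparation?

Count morphological stages alongside flow cytometry for every culture, and add an earlier wild-type harvest to the sequencing run. Identical gates do not guarantee identical stages in these lines. At day six, the heme-deficient mutants display less CD71 and CD49d than wild type, ordinarily a sign of greater maturity, yet a smaller fraction of them look mature on slides. Because one defect can shift both markers, their agreement adds no independent support.

1. Differentiate all three lines side by side, with enough wild type for two harvests.
2. Collect the early wild type when it looks no more mature than the mutants will at harvest. Day 4.5 against day-6 mutants is a workable example, but confirm the timing on your own slides.
3. Collect the mutants and the remaining wild type on day six.
4. Divide every harvest among bulk RNA extraction, flow cytometry and May-Grünwald-Giemsa slides.
5. Count the stages on those slides. As a safeguard, rely chiefly on nuclear condensation, since hemoglobin content influences cytoplasmic color.
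6. Compare each mutant with both wild-type samples. If a transcript is lower in the mutant than in early and same-day wild type alike, delayed maturation alone is an unlikely explanation.

The early harvest helps you interpret bulk RNA, but each sample remains a mixture of stages, and this control is not established as equivalent to sorting.

If you also want sorted libraries, check the gate first. Pass mutant and wild-type cells from parallel cultures through one narrow CD71/CD49d gate, apply a DNA stain, and measure nuclear size. A consistent difference means that those fractions are not matched for nuclear maturation and should not be described that way.

Publish the slide counts and marker profiles with the expression data, identifying the source of each maturity claim. For now, book libraries for both mutants and both wild-type time points.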